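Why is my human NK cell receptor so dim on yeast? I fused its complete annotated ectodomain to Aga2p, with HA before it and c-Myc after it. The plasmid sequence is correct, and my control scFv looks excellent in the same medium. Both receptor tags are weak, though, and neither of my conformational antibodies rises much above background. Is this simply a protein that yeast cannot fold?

First build a version without any hydrophobic membrane-proximal residues lying outside the predicted fold, and omit the native signal peptide if you kept it. Preserve structural cysteines and needed epitopes. Annotations can overrun the domain, and a short hydrophobic leftover can dim both tags and nearly erase conformational binding, probably by trapping the fusion inside cells. Compare both versions in three independent inductions, dividing each geometric mean by the trimmed value. This effect is documented for one protein, so test it on yours. Suspect the fold if binding stays poor after trimming.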